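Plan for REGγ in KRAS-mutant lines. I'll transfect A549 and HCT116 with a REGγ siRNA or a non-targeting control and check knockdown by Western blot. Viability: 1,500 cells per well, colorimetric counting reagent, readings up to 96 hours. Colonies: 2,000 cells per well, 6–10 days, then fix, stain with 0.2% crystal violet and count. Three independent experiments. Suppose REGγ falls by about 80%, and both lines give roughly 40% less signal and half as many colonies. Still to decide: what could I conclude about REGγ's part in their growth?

Let's follow the siRNA first. Some stays in the medium or endosomes, and some reaches Argonaute, where it cuts REGγ mRNA but can also repress transcripts matching its seed. The blot confirms the intended route without seeing the others. Delivery toxicity should largely cancel against our equally transfected control, unless that control is itself badly sick. Seed effects don't cancel, and they can reach the size we see. Both lines receive the same sequence, so their agreement only partly reassures us. Against that, REGγ promotes degradation of p21 and restrains p53, which both lines retain, giving us a direct reason to expect slower growth.

Next we follow the cells into the readout. They attach, divide, arrest or die, and the survivors reduce our reagent to dye. A 40% fall could reflect less metabolism per cell, but crystal violet measures retained material independently of that chemistry, and it agrees. Metabolism alone is therefore an unlikely explanation.

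In the colony wells, dead cells wash away and small clusters fall below our counting threshold. Half as many colonies could thus mean slower division as well as fewer surviving founders. Roughly, losing 40% of the signal takes only three-quarters of a doubling over four days. Meanwhile, division dilutes the siRNA and REGγ returns, which would tend to shrink the effect rather than create it.

Our likeliest reading is that REGγ supports proliferation and colony formation in both A549 and HCT116, since depletion by about 80% accompanies a substantial deficit in two different assays. Before stating that as established, we should reproduce it with a second siRNA carrying a different seed, or rescue it with resistant REGγ. We cannot yet say that REGγ is essential, that the cells die, or that the dependence is specific to mutant KRAS, since we have no KRAS wild-type comparison.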